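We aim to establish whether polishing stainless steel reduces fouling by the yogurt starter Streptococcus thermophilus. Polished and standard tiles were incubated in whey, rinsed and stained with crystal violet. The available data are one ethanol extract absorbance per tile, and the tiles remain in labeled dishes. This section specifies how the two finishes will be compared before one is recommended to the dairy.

No comparison will be accepted until the dye remaining on the tiles is measured. Films on different finishes may surrender different proportions to ethanol, so precise, equal readings could conceal unequal fouling. All tiles, including uninoculated blanks and those appearing clean, will soak for an hour in 10% (v/v) acetic acid at the volume used for ethanol. Extracts will be read at 570 nm against the acid. Using solvent-matched calibration curves, we will report ethanol-released, acid-released and total dye for each finish, and base the staining comparison on the total.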